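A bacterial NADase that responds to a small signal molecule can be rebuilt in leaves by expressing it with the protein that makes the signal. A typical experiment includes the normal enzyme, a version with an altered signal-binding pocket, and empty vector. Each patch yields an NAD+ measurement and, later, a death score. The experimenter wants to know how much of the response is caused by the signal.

Begin with what sets the NAD+ level. In a simplified steady state, tissue makes NAD+ at rate S and consumes it with rate constant k. An added enzyme, with abundance E, catalytic efficiency c and active fraction f, gives:

N = S / (k + cEf).

Write f = b + r, where b is the fraction active without a producer and r is the increase caused by signal.

A catalytic mutation sets c to zero, removing the enzyme's contribution whatever f may be. A pocket mutation is meant to set r to zero, but nothing guarantees that b stays fixed. If the sensor also holds the enzyme off, damaging it raises b. Because N depends on the sum, that mutant can look just like stimulated wild type. Bacillus cereus ThsA R371A can even kill Nicotiana benthamiana tissue unaided.

The procedure follows from separating these terms.

1. To isolate b, express mutant and wild type without a producer in eds1 leaves, checking that protein levels match. Lower NAD+ with the mutant indicates autoactivity.
2. To mark the range, include empty vector, catalytically dead N112A and a constitutive NADase.
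3. To isolate r, compare each enzyme with active and catalytically dead producer. Use OD600 0.4 per construct and 0.8 overall, balancing with vector and diluting any producer that depletes NAD+ or kills alone.
4. Read NAD+ near 40 hours, leakage from day three and death at days five to six, since partial depletion need not kill.
5. Accept a mutant as signal-blind only if b is not raised and r is undetectable. Near the assay floor, lower E before judging r.
6. Combine the pocket and catalytic mutations, which should eliminate depletion and death.

This model cannot distinguish lost restraint from heightened sensitivity to plant metabolites. Evidence is also limited to one enzyme and host, so determine b afresh for each new pairing.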